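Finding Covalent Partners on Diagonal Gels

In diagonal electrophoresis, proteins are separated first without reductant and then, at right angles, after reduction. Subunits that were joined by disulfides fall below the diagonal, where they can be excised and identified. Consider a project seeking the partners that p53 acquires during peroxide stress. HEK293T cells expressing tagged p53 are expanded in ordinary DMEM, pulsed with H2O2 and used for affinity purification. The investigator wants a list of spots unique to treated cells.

Most people would keep the routine medium and load more material if spots were scarce. However, a gel can only resolve disulfides that survive until harvest. In high-glucose DMEM (25 mM), a peroxide pulse may leave almost no linked p53, possibly because glucose-derived NADPH sustains thioredoxin and glutathione. Giving the pulse in PBS does not overcome this.

The remedy begins during expansion. Culture the cells in 5.6 mM glucose DMEM and keep them in it for the exposure. Yields can then approach those obtained with diamide. Support for this comes from a few blots of overexpressed p53, so check it by non-reducing western blot before scaling up. Compare high glucose against one night and several days of low glucose, each with an untreated dish, and include a 15-minute, 200 µM diamide control.

At harvest, preserve the linkages by incubating cells for five minutes at 37°C in PBS containing 100 mM N-ethylmaleimide, and add 100 mM iodoacetamide to the lysis buffer. Select spots against the untreated low-glucose gel, since glucose limitation may itself cause oxidation.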